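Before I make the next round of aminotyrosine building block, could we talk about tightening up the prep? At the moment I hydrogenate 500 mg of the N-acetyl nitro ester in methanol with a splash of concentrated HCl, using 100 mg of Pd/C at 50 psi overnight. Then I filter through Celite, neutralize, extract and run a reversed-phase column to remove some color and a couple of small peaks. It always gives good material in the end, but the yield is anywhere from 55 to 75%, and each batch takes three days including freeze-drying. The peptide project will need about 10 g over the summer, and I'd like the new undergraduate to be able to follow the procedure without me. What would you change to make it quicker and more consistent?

I'd isolate the hydrochloride directly and drop the neutralization, extraction, column and freeze-drying. The free aminophenol oxidizes in air and extracts poorly, which probably explains both the color and the variable yield.

Replace the splash with a measured 1.1 equivalents of HCl, and stop when hydrogen uptake ends and LCMS confirms completion, probably within three hours. Overnight acid exposure can hydrolyze or exchange the ester. Filter under nitrogen, keeping the catalyst wet because it can ignite, concentrate below 35 °C and triturate with ether. If needed, reprecipitate from methanol with ether.

Before dropping the column, check those small peaks for ring chlorination (+34, 3:1 isotope pair), an outside possibility with electron-rich phenols in HCl. If present, hydrogenate with acetic acid instead and add the HCl after filtering.

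Check the new prep by NMR at 500 mg, then move to 2 to 3 g batches, supervising the student's first runs. Store the salt dry in the freezer and add an extra equivalent of base when using it.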